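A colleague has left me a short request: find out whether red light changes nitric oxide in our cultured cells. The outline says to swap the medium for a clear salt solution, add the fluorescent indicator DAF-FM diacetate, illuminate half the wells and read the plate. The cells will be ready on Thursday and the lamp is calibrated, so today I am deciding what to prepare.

What will the cells use for fuel once the medium is gone? Bare salts could hide the response, and succinate could turn a rise into a fall, so I cannot grab just any substrate. My default will be DPBS with 8 mM sodium pyruvate.

This pattern may not hold beyond one retinal line, so I will first try pyruvate, no fuel and any alternative side by side, each with covered shams. I will compare raw signals and 100 × (exposed − sham)/sham within each buffer before predicting a direction.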